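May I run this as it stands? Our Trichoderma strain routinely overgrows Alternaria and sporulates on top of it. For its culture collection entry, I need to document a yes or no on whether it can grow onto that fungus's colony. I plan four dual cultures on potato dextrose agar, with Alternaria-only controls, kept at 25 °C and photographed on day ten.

You are judging colonization from the outside, which can understate anything that also grows in depth. Trichoderma may run along the agar under its host or thicken without spreading. When strains are being ranked, that can hide real differences, and whole-colony qPCR is needed.

To mislead you, however, the unseen growth would have to be capable of changing your answer. You need only a yes or no, for a strain that grows over this host in plain view. There may well be more mycelium underneath, but it could only add to a yes.

Run it as written. Mark the Alternaria margin on the dish before contact, photograph the overgrowth inside that line beside a control, and enter the result with the medium, temperature and day.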